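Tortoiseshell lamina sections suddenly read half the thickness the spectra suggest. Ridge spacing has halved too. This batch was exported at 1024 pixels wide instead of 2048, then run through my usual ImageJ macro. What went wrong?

Almost certainly your macro is still applying the calibration for 2048 pixel images. At 1024 pixels across the same field, each pixel covers twice the distance, so the old nm per pixel value halves every length. Ridge spacing halving too is the giveaway, since a mistake in the optical model wouldn't affect it.

To confirm, open one image, apply the macro's calibration and measure the embedded scale bar. A 500 nm bar will read about 250 nm. If there's no bar, measure the same feature in the original and the export.

- The best fix is to rerun on the originals or export again at 2048, which keeps the resolution consistent with earlier batches.
- If you only have the 1024 versions, double the nm per pixel value, or halve it if it's expressed as pixels per nm. Look for a hardcoded Set Scale or setVoxelSize line, and untick Global in Analyze > Set Scale, as that can carry an old calibration between images.
- If you need numbers today, multiply lengths by two and areas by four. Spot check a few by hand, because blur radii and size cutoffs set in pixels will also have behaved differently. If the lamina is now under about ten pixels thick, remeasure from the originals, since a one pixel error is already 10% or more.

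Should the scale bar read correctly, check whether the macro converts pixels to nm with its own constant when writing the results.

To stop it recurring, have the macro read pixel size from the original metadata, or exit with a warning whenever getWidth() isn't 2048.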